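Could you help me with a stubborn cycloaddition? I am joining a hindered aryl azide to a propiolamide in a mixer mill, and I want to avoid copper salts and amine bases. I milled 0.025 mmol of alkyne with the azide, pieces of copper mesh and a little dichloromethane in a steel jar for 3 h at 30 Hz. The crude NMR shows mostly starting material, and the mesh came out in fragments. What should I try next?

Keep the mesh, add one equivalent of sodium ascorbate, and allow 6–8 h. A reductant seems pointless when the metal must be oxidized to reach Cu(I), but with bulky partners it can roughly triple the early yield, and longer milling can double that again. It may release Cu(I) from surface oxides and keep it reduced, although this is unproven.

1. Check the azide's stability to heat and impact. Remove any residual sodium azide, which forms explosive products with copper or dichloromethane.
2. Rinse fresh mesh with 1 M HCl, water and acetone. Dry it and cut it into 5 mm squares.
3. Load a 1.5 mL steel jar with five 3 mm balls, 0.025 mmol alkyne, 0.0375 mmol azide, 5.0 mg sodium ascorbate and mesh weighing eight times as much as the alkyne.
4. Add about 0.23 µL of dichloromethane per milligram of solids, counting the mesh.
5. Prepare a matching control without ascorbate. At this scale, a separate pair of jars for each time point makes sampling easier.
6. Mill at 30 Hz and measure conversion at 3, 6 and 8 h by NMR against an internal standard. Keep going while it rises.
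7. Inspect the copper. Etching is a qualitative sign of activation, whereas fragmentation alone is not.
8. Rinse out with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph.

If you also try a copper salt, compare it with mesh at the same milling time. This advice rests on very few substrates at milligram scale, so let your own control decide, and treat the copper loading as an unoptimized starting point. For more material, scale up gradually in a larger, shielded jar and repeat the time course.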